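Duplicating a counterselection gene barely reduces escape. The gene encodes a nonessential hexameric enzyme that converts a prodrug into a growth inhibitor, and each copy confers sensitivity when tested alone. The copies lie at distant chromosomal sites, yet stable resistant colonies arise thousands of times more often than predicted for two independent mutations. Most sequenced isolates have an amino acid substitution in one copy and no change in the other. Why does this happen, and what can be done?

The likeliest explanation is dominant negative mutation. Subunits from both copies assemble together, so a defective subunit that still folds can poison the hexamer. With equal expression and random assembly, only 1 hexamer in 64 is entirely wild type. One mutation can therefore give resistance, however far apart the genes lie. Such alleles need not be rare, because even an ordinary assembly defect can trap good subunits in inactive complexes. This also explains the excess of substitutions, since nonsense mutations and deletions would usually leave the other copy working.

I would proceed as follows:

1. Express a few mutant alleles in a sensitive strain with one wild-type copy, alongside an empty vector and a null allele. Resistance from only the substitutions confirms dominance. Also compare each copy's expression during prodrug exposure, since mutations in a stronger copy should give higher resistance.
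2. If they do not confer resistance, delete the mutant copy from an escaper. Continued resistance points to poor expression of the remaining copy or a mutation elsewhere, such as in prodrug uptake, so check expression and sequence the genome.
3. Replace one copy with an unrelated counterselection gene that uses a different compound and uptake route, under a different promoter. This is the most reliable fix, and a third identical copy will probably help little.
4. If you must keep one prodrug, use a monomeric enzyme or a distant homolog shown not to coassemble, although uptake mutations could still defeat both.

Measure escape by fluctuation test for each gene alone and together, because early mutants can inflate counts from a single culture.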